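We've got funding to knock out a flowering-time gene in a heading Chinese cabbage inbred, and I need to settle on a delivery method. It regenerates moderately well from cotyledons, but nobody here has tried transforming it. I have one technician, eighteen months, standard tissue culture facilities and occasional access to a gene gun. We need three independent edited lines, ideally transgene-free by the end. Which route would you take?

I'd use Agrobacterium to deliver CRISPR/Cas9 to cotyledonary petioles, then segregate out the T-DNA. It builds on your existing regeneration and suits one technician.

Use two guides against early coding exons, sequencing your inbred first and checking for paralogues, which are common in Brassica rapa. Include a visible marker such as DsRed or RUBY, which also helps identify transgene-free progeny. Keep a selectable marker as a fallback, since kanamycin and hygromycin suppress regeneration.

Spend three months on the construct and a pilot comparing GV3101 and EHA105. Start with four or five day old cotyledons, an OD600 of 0.2 and two days of co-cultivation, then regenerate on about 4 mg/L BA, 0.1 mg/L NAA, 4 mg/L silver nitrate and Timentin. Infection can halve regeneration and raise the auxin requirement, so test several higher NAA levels on infected explants. Also try 50 µM tenoxicam, which dampens plant defences, in the germination medium only. It may recover some shoots, but check it against a solvent control in your line. Budget for around 1% transformation and 1,000 to 2,000 explants, aiming for ten independent events by month nine.

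Getting seed is the tight part. Allow four to eight weeks of vernalisation, possibly longer if the knockout delays flowering, and bud-pollinate if the line is self-incompatible. Screen T1 seedlings around months fifteen to seventeen for edits and T-DNA absence. Homozygotes may need another generation.

If you have no transgenic shoots by month six, try a regeneration booster such as GRF4-GIF1, or outsource. Protoplast editing with Cas9 protein avoids transgenes, but is only better if a collaborator already regenerates your line that way. I'd skip the gene gun, given limited access and messier insertions.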